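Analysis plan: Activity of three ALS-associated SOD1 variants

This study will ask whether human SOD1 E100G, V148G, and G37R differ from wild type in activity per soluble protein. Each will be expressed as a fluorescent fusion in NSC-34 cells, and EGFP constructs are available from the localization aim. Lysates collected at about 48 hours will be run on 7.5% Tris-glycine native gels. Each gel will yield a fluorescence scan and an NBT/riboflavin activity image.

NSC-34 cells make their own mouse SOD1, which migrates too close to SOD1-EGFP on these gels to be measured separately. It would add clearing without adding fluorescence, probably inflating the weakest variants most. All activity measurements will therefore use tdTomato fusions. The EGFP constructs will serve only for localization and denaturing immunoblots.

The size of this bias has not been measured, and the tag choice has only qualitative support. We will accept a gel only if untransfected and inactive G85R-tdTomato lanes lack clearing at every fusion position. Otherwise, we will rerun the samples with a different gel percentage or run length. A dilution series will establish a loading that is linear for both signals.

The primary outcome will be background-subtracted fusion clearing divided by corresponding fluorescence on aligned images, normalized to wild type on the same gel. The host band will be excluded. We will include the same monomer, dimer, and oligomer regions in every lane and report dimer fraction separately. Because copper loading affects the outcome, differences will not be attributed to intrinsic catalysis.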